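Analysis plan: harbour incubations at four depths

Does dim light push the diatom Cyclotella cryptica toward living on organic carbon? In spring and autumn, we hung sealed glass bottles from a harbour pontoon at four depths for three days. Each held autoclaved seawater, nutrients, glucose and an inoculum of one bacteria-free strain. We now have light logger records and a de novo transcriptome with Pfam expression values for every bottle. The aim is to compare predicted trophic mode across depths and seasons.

Had we filtered open harbour water, we would need reference matches to decide which transcripts belonged to Cyclotella, and a different database could yield a different trophic call. Sealed bottles of sterile medium with a single strain already settle where the RNA came from. Taxonomic binning, and any comparison of binning databases, is unnecessary.

The standard analysis therefore applies. Check each profile's completeness, select the classifier's features, set absent ones to zero and scale with the training parameters. Then predict each bottle's mode and tabulate the calls by depth and season.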